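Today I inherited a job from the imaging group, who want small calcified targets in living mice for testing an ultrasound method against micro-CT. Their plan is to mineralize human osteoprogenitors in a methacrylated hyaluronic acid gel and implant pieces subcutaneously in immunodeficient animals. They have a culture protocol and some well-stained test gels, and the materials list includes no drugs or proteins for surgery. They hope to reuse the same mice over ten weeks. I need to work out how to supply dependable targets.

My first question is whether the targets will still exist when they are imaged. It is tempting to think mineral seeds more mineral, but without an osteoinductive factor it can resorb under the skin. In GelMA, it tends to be visible in weeks 1–3 and largely gone from about week 5. A vanished target could be mistaken for a failure of the ultrasound method.

First, I will confirm that no BMP-2 is planned. Any published time course I borrow must match on that point, even if this means using only its control arm.

Second, I will put the paired ultrasound and CT sessions at weeks 1, 2 and 3, with tissue collected by week 3. Staggered batches of mice could cover the ten weeks.

Third, I will add supersaturated calcium and phosphate to the osteogenic medium for the first three days of induction, then check each piece by CT before surgery. That shows it is visible, but tells me nothing about how long it will last.

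Fourth, if the group must follow the same animals throughout, I will add BMP-2 at implantation. They should then expect bone, possibly with marrow. Host cells may contribute mineral, and the supplemented medium can precipitate it chemically, so I would verify its origin if they care about that.

Fifth, I need a pilot. The resorption evidence is sparse and comes from a different gel, and our donor and mineral load could also change the timing. I will scan a few implants at baseline and weekly through week 5, using a fixed threshold and a hydroxyapatite phantom. Mineral content equals mineralized volume times mean mineral density, and retention equals that content divided by the same implant's baseline content. The last session goes before retention falls substantially, and I will confirm mineral in explants by histology.

I will not carry this schedule over to bone defects, dense ceramics or constructs that deliver growth factors.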